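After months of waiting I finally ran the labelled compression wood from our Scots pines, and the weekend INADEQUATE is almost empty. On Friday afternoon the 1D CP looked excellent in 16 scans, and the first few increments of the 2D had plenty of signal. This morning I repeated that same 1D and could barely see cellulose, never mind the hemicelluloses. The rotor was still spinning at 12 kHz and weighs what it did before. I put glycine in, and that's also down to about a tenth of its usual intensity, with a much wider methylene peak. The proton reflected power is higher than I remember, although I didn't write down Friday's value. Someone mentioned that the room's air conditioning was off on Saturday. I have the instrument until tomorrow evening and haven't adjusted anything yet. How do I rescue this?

Your proton channel has most likely detuned with Saturday's temperature swing. A weaker proton field spoils both CP and decoupling, explaining the lost signal and broad methylene. Since glycine suffers too, your wood is probably fine.

Keep glycine spinning and check these in order:

1. Look at the proton tuning curve once the room temperature is stable. If the dip has moved, retune and match both channels, then try Friday's settings. Recovery confirms the diagnosis.
2. If signal stays low, measure the proton 90° pulse. A long pulse despite good tuning suggests a bad cable, connector or overheated amplifier. Check connections with RF off and have the forward power measured. If the pulse is normal, check the carbon pulse and reoptimise CP.
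3. If the dip won't match, or reflected power jumps during pulses, suspect arcing or a damaged capacitor. Stop pulsing and ask the manager for another probe or replacement time, freezing the wood meanwhile.

Once glycine recovers, retune on the wood and compare 16 scans with Friday's. Restart the INADEQUATE in blocks of about two hours, with a 1D and a reflected power check between them, and sum the good ones. If time is tight, sacrifice indirect resolution before scans, since hemicelluloses need the sensitivity.

Keep the weekend data too. Processing only the increments before the collapse may give a usable low-resolution spectrum.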